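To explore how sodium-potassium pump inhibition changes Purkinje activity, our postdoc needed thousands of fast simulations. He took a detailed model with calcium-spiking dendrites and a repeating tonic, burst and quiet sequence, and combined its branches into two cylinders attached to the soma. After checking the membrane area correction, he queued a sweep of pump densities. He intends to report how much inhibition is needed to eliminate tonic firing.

A quick reading could blame pump inhibition for tonic firing that the geometry had already removed. Combining branches shortens the dendrite, probably letting somatic activity trigger calcium spikes at once. Loading the dendrite further is unlikely to help. Before sweeping, he should restore separation with one long, narrow compartment carrying dendritic channels between soma and chain. With pumps uninhibited, he should fit its length at his axial resistivity, redoing the area correction, until the whole original cycle returns. Should bursts drop out, the compartment may be either too short or too long.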